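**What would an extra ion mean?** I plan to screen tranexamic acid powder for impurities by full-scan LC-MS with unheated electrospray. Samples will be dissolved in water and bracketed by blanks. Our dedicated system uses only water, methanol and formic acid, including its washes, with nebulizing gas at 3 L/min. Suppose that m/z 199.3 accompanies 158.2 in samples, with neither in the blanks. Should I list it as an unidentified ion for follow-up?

**Best answer**

Carryover is the usual worry, but clean bracketing blanks would dispose of that. The subtler issue is that detection can build new species from a sample and its surroundings, making one substance look like several.

Your numbers resemble a known example. In acetonitrile-rich eluent, an unheated source with high nebulizing gas can turn nearly all the tranexamic acid signal into [M+ACN+H]⁺ at 199.3. There, you would be chasing the drug itself.

That requires acetonitrile, however, and none enters your samples, eluent or washes. Adding methanol or water would shift the mass by 32 or 18, not 41. So yes, list the ion as unidentified. Keep your source settings, and follow it up as you would any other, by retention time, accurate mass and fragmentation.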